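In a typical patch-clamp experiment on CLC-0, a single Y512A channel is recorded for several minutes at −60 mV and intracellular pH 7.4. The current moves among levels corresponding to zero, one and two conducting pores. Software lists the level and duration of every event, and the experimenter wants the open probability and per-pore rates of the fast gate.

**1. What would go wrong if every event were counted?**

The open probability and opening rate would be too low, although the closing rate would hardly change. Y512A's slow gate still closes frequently, and closures under 200 ms can masquerade as fast gating.

**2. How should the events be analyzed?**

Find τ₀ from the straight beginning of the cumulative zero-current dwell distribution on semilogarithmic axes. Omit zero-current events lasting over 5τ₀, about 50 ms, together with the steps into and out of them. The remaining times T and step counts N give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Pores open at α = (N₀₁ + N₁₂)/(2T₀ + T₁) and close at β = (N₂₁ + N₁₀)/(2T₂ + T₁).

**3. How can the result be made more trustworthy?**

Test cutoffs from 4τ₀ to 10τ₀, and confirm that α matches N₁₂/T₁, which ignores zero-current time. Alternatively, record from C212S, which inactivates much less. The evidence for that advantage is limited, so look for slow closures in your own traces after filtering at about 5 Hz.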